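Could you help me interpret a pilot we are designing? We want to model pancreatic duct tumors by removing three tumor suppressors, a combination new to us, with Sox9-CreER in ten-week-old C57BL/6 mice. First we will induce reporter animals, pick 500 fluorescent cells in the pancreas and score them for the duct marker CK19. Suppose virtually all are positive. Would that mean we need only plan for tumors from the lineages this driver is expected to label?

It would mean that most labeled pancreatic cells are ductal. A rare population could easily escape that sample, and other organs would be unexamined.

Blood vessels deserve a deliberate look. One GFAP-CreER line is active in rare skin endothelial cells and yields angiosarcoma in nearly all mice when Pten, Trp53 and Ptpn12 are deleted, although deleting just the first two yields no vascular skin lesions. That activity may not apply to your driver, so test for it as follows.

1. Induce Rosa-tdTomato reporter mice on your background at ten weeks, using the doses planned for the tumor cohort. Include uninduced and Cre-negative animals.
2. Collect pancreas, skin from several sites and other internal tissues from several mice per group.
3. Prepare 12 µm frozen sections and stain with anti-CD31 at 1:100, using tyramide amplification.
4. Reverse your scoring order. Choose vessels in the CD31 channel, and only then look for tdTomato. This matters most, because starting from fluorescent cells will keep leading you to ducts.
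5. Take a confocal stack through each candidate to establish whether the reporter is in the endothelial cell or in something pressed against it.
6. Record how many endothelial cells you examine. If none of N is labeled, the 95% upper bound is about 3/N, assuming independent labeling. For 3,000 cells that is 0.1%, a detection limit for those sites and that regimen rather than a safe level.
7. Compare the controls. Endothelial signal missing from Cre-negative mice means the driver reaches that lineage. If uninduced mice show it too, recombination occurs there without tamoxifen.

If the search is negative, report the limit and proceed. If it finds even a few cells, whether they form tumors will depend on your three genes. In that case, count endothelium as a possible source, part the dark fur regularly to inspect for skin lesions, and examine the internal organs at every necropsy.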